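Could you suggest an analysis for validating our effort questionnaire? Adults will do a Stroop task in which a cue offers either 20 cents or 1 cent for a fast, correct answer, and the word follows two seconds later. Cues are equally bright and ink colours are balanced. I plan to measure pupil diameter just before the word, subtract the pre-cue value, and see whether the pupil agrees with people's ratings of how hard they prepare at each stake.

Make dilation slope your main measure. In this task, larger earned rewards steepen dilation around word onset, yet your planned score misses the effect, so valid ratings could appear unsupported.

Average each person's traces by stake, fit a line from −700 to +300 ms around the word, and compare slopes within participants. Size just after onset, minus the preceding 500 ms mean, also detects the effect, so the benefit may not come from rate itself.

Steeper dilation probably reflects effort, though arousal could contribute. Compare the rating differences with the slope differences.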